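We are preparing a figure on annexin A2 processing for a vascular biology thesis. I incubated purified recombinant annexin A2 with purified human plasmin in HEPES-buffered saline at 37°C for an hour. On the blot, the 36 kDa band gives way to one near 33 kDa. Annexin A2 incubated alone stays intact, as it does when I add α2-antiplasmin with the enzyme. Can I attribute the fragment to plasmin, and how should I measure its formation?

Assign the fragment to plasmin and go on to a standard time course. That assignment becomes doubtful with cells cultured in serum, where a chymotrypsin-like activity can generate a nearly identical band and full protection takes chymostatin as well as α2-antiplasmin. Your tubes contain purified proteins in buffer, so neither serum nor cells are there to supply it. Your controls agree, since cleavage requires added plasmin and stops with its inhibitor. You have no need for chymostatin.

Hold the substrate concentration and temperature constant, start the reaction with plasmin, and withdraw equal aliquots at 0, 5, 10, 20, 40 and 60 minutes. Stop each immediately by heating in reducing SDS sample buffer. Carry the enzyme-free and antiplasmin controls through to the last point.

Use a C-terminal antibody so that both forms are detected, and keep exposures within the linear range. Plot the fraction remaining intact, which is the 36 kDa signal divided by its value at time zero. Repeat with independent reactions, and describe the result as cleavage by plasmin in vitro.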